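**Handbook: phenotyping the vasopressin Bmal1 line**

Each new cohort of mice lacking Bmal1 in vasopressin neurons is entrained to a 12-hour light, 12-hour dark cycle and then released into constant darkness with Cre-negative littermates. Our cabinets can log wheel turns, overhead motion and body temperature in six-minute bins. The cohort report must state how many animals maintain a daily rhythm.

Whether a weak rhythm appears to persist depends on what is measured and when. These mutants usually keep a faint motion rhythm in ordinary cages, yet on wheels most become arrhythmic after around 10–20 dark days. Do not add wheels expecting to strengthen it.

1. **Leave the lights off for 28 days.** Stopping at two weeks can miss the decline.
2. **Test each animal's opening and closing ten days separately by chi-square periodogram.** A pooled test may be carried by the first few cycles.
3. **Match readout and days across genotypes.** Otherwise a procedural difference can pass for a genetic one.
4. **Confirm that controls pass both windows and mutants keep running.** Short or sparse records can mimic arrhythmicity.
5. **Log motion or temperature too, including in cages without wheels.** This helps separate effects of running output, wheel access and prolonged darkness, since the cause is unsettled.
6. **Give the fraction rhythmic per window and mark losses on actograms.** Experience elsewhere is inconsistent, so check that your cohort follows this pattern.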